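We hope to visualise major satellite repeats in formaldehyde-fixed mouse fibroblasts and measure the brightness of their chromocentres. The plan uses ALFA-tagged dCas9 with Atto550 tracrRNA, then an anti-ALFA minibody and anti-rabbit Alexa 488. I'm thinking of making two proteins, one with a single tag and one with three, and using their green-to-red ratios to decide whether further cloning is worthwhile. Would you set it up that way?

A quick comparison of one tag with three could wrongly persuade you that adding tags is useless. At centromeres in fixed Arabidopsis nuclei, those two give no measurable difference, yet relative signal then climbs almost proportionally from three to twelve. Six tags on each terminus give about twice the signal of three on each, so those are the proteins to compare.

1. Make 3+3 and 6+6. Don't invest in linker variants, because GGGGS adds nothing measurable to six N-terminal tags. Do keep the linkers in 6+6, whose behaviour without them has yet to be shown.
2. Hold off on twelve per terminus. In Arabidopsis it appears to give dimmer centromeres and more background, but only the eye supports that, and the reason has not been pinned down.
3. Run both proteins on a gel, then assemble equal molar amounts with your guide. Equal masses would underdose the larger protein. Add a no-guide control.
4. As a starting protocol, pre-wash in 0.2% Triton X-100 in Tris-HCl (pH 9.0) at 37°C for 30 minutes, apply the complexes, post-fix and block with 4% BSA. The pre-wash and block might prove dispensable.
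5. Detect with 1:500 minibody and then 1:100 secondary, each at 37°C for one hour.
6. Image with the same exposures throughout. Tabulate green, red and background before calculating any ratio, since a protein that gives less red can score well without being brighter.

Is 6+6 sure to work in your fibroblasts? No. The scaling holds for fixed Arabidopsis centromeres and has not been established in mouse or any other species. Your side-by-side slides will tell you whether it carries over.

If green fails to rise, keep 3+3, and if the ratio rises mainly through falling red, re-purify or keep 3+3. If green roughly doubles while red and background remain level, commit to 6+6.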